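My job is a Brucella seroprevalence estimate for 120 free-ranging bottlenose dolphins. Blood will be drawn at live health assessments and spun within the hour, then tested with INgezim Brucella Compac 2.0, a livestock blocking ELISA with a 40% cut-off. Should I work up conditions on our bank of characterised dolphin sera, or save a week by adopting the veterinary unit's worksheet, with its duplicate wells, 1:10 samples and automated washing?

Decomposition, the standard objection to cetacean serology, won't arise with promptly separated blood from live animals.

What catches my eye is a borrowed calibration on a readout where less signal means more target. Unrelated substances can lower a signal too, and a sample strength at which they're harmless in one species may be too much in the next.

Dolphin serum probably impedes the kit's antibody in nonspecific or cross-reactive ways. Whatever the mechanism, about 7% of unexposed dolphins score positive at 1:10, and around three times that at 1:5. An entirely unexposed population could hand me eight or so positives, and I'd announce that Brucella circulates there.

I'll spend the week. My starting choice is 1:20, or 5 µL serum in 95 µL diluent, still read at 40%. It should clear the false positives without the missed infections that begin at 1:40, but it rests on few confirmed cases. To verify it, I'll run duplicate twofold steps from 1:5 to 1:40 on culture-positive sera and dozens from previously seronegative captive dolphins without wild contact or compatible disease. I'll keep the most sensitive dilution that leaves every negative negative, and report it as provisional, with confidence intervals.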